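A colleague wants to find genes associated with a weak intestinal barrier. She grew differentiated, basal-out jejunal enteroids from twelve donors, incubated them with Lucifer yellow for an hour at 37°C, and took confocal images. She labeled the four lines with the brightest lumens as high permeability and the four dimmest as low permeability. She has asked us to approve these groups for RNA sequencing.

Regroup before sequencing, because these labels could be backward. Such enteroids can pump Lucifer yellow inward, probably through apical BCRP, and intact junctions trap it there.

Preload with 100 µM dye for about 30 minutes at 37°C. Follow R, the lumen-to-bath intensity ratio, for 90 minutes in calcium-containing medium. Rank donors by retention, R(90)/R(0), and confirm that excess EDTA makes the luminal signal fall. Leave lines that never load unclassified.

Evidence for accumulation is limited and laboratories disagree, so verify loading and release in each line.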